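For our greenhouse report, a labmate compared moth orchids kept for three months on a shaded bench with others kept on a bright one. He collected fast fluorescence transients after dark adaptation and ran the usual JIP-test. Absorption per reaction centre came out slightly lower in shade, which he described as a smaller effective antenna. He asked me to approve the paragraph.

The benches differ in growth light, so photosystem connectivity may differ too. Stronger connectivity flattens the initial rise and can make a larger antenna look smaller.

Before approval, he should extract F50, F100 and F300 (times in µs), FJ (2 ms) and maximal Fm from each transient. Its curvature is C = (WE − W)/[VJ × W × (1 − WE)], where W = (F100 − F50)/(FJ − F50), WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5) and VJ = (FJ − F50)/(Fm − F50).

He should then retest with each transient's per-centre fluxes multiplied by its 1 + C, presenting these model estimates beside the originals. A reversal would mean his claim depends on the connectivity model.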